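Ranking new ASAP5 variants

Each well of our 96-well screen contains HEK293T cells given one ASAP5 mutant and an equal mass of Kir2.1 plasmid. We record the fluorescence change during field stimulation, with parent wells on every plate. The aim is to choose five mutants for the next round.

Scores are usually divided by the parent's, but Kir2.1 suppresses each mutant differently, so the ranking stays biased.

1. Replace Kir2.1 with Kir2.2, titrated against measured resting potential. Kir2.1 shifts sensor midpoints positive and weakens responses even without conducting.
2. Clamp the parent and several mutants from −120 to +80 mV with and without Kir2.2, because substitutes need checking. Require stable midpoints, stable rankings and a small loss, calculated as 1 − response(with)/response(without).
3. Rescreen every mutant, since retesting hits cannot recover wrongly rejected ones.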